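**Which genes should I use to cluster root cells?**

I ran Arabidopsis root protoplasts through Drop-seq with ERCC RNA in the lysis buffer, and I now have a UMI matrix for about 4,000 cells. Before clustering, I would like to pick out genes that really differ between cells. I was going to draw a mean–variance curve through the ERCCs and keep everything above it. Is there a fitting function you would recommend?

**Accepted answer**

You can skip the fit, and you should drop the ERCC rows. In droplets, spike-ins can fluctuate far more than endogenous transcripts, whose technical noise is almost Poisson once you allow for each droplet's total. Your curve could therefore sit above perfectly good root markers. Fitting the plant genes instead would count their biology as noise.

With the ERCCs gone, sum each cell's UMIs to get N_i. For a gene with counts k_i across n cells, compute these without logging anything:

- The pooled fraction is M = Σk_i/ΣN_i.
- The weighted variance is V = ΣN_i(k_i/N_i − M)²/(n − 1).

Sampling alone predicts V = M, so rank by V/M. Generate repeated matrices from Poisson(N_i × M), score them identically, and choose a cutoff that controls the false discovery rate. Roots contain many cell types, so expect plenty of hits and favour the large ratios.

Not every lab finds such clean behaviour. Check that your faint genes follow the diagonal on a log–log plot of V against M, and run droplets of bulk root RNA if you can.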